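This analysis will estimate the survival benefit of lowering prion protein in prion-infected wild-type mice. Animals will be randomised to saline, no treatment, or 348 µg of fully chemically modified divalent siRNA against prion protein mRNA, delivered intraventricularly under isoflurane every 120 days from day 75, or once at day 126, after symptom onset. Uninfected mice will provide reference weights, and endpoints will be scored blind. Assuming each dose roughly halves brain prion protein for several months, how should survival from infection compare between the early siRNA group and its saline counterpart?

I start from the fact that prions replicate by converting the host's own prion protein, which is also needed for their neurotoxicity. Halving it should slow the disease, much as losing one gene copy does. With a typical mouse-adapted strain inoculated into the brain, controls should reach endpoint at roughly 150 to 180 days, so day 75 leaves time to act.

Could 348 µg of modified oligonucleotide help regardless of sequence? Phosphorothioate oligonucleotides can bind prion protein and inhibit prion accumulation in cultured cells, and saline doesn't control for that. But to rival targeted silencing, this would have to restrain an established infection throughout the brain for months after each bolus. Free oligonucleotide clears from cerebrospinal fluid quickly, and what persists is largely held in endosomes, whereas the small fraction loaded into the silencing complex acts catalytically. I expect any nonspecific contribution to be small, and it would add to the benefit. A non-targeting siRNA would help assign mechanism, but the survival comparison stands without it.

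I also wonder whether knockdown fades between doses. Several months of activity approximately matches the 120-day interval, so some rebound could trim the gain, but is unlikely to erase it.

I therefore expect the early siRNA group to survive substantially longer than its saline counterpart, as a rough estimate about twice as long from infection, depending on strain and depth of knockdown. Weight loss and clinical signs should also come later. Most treated mice should still eventually develop prion disease, because the remaining protein supports slower replication.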